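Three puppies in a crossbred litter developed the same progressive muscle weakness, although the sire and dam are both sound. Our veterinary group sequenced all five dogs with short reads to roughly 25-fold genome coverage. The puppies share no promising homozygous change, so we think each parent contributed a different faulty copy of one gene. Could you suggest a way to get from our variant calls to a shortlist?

The standard filter keeps genes with one variant called only in the sire and another only in the dam, but it loses the answer whenever either call is missed. With an independent miss probability m per carrier, it discards 1 − (1 − m)², or about 2m, of the true pairs detected in the puppies.

Leave the parents out of your first pass. Collect every gene, familiar or otherwise, in which all three puppies share two or more rare heterozygous coding or splice-region changes. Then use the adults' genotypes to move pairs from opposite parents to the top.

Above all, retain any pair containing a change called in neither adult. Affected littermates are very unlikely to have acquired it independently, so suspect a missed call, an artifact or parental mosaicism. Examine all five dogs' reads there, even if the reference calls look confident, and especially near repeats. Check depth, alternate counts, both strands and adjacent indels. A parent whose reads match the puppies' is probably a carrier, unless unrelated dogs show that pattern too. Sparse reads leave the pair open. Finish by establishing segregation with Sanger sequencing.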